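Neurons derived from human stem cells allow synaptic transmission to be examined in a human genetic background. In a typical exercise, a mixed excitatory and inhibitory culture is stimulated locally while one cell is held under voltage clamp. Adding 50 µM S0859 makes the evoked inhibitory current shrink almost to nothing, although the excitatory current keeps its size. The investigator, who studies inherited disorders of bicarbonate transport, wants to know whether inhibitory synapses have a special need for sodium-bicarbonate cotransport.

The surviving excitatory current looks like proof of specificity, but a GABA-A antagonist would give the same pattern. S0859 at this dose can rapidly silence the postsynaptic GABA-A response and leave glutamatergic transmission intact. Support for that action is still narrow, so it should be checked in these cells.

Bypass transmitter release by puffing 30 µM isoguvacine onto neurons in tetrodotoxin before, during and after an identical exposure. Use whole-cell recording with known chloride and heavily buffered pH, and collect responses at several potentials. Fit I = g(V − E_GABA). A changed anion gradient chiefly moves the intercept on the voltage axis, whereas receptor inhibition flattens the slope. If the fractional loss, 1 − g_drug/g_baseline, exceeds vehicle rundown, repeat the stimulation experiment with an equally effective dose of gabazine. A matching loss of transmission shows that receptor inhibition could suffice.

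Then delete or knock down the candidate transporter and measure pH recovery. A synaptic requirement for cotransport is supported only if transmission weakens while agonist-evoked conductance is preserved. Without that agreement, describe a drug effect whose mechanism could be either receptor or transporter inhibition.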